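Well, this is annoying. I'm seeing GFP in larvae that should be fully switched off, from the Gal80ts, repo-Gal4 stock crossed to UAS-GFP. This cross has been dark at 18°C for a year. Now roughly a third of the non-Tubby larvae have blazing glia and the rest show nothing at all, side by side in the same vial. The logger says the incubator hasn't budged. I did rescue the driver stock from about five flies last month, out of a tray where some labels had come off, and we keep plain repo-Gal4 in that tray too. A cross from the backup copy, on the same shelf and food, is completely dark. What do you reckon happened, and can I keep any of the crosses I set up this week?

Most likely your rescue picked up plain repo-Gal4 flies, so only some driver parents now pass on Gal80ts. Larvae inheriting Gal4 alone glow, while siblings with Gal80ts stay dark. A temperature problem would affect the whole vial, and your dark backup cross points squarely at the rescued stock.

I'd discard this week's experimental crosses from that stock and reset them from the backup. Any made from the backup are fine. If one is irreplaceable, select dark non-Tubby larvae before the shift and confirm that they light up at 29 to 30°C. That only works if the cross carries a fluorescent reporter, and I'd treat the results as preliminary. Without one, you can't tell which animals had Gal4 active throughout development.

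To confirm the cause, cross about ten rescued males individually to UAS-GFP virgins at 18°C. Fathers giving bright larvae carry a driver without working Gal80ts. PCR for Gal80 on a few bright and dark larvae is quicker, and the bright ones should lack it.

Replace the rescued stock rather than cleaning it up, splitting the backup first so you still have a spare. Also recheck any data collected since the rescue, and the other stocks that lost their labels.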